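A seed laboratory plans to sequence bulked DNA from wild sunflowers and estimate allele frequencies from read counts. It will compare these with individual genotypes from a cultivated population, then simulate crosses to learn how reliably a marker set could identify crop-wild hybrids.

Independent random error in pool frequencies raises expected Fst. With true frequency difference d and zero-mean error e, E[(d + e)²] = d² + Var(e), and Fst grows with that squared difference. Simulations may therefore flatter the markers.

Whether this matters here needs measuring, so genotype one bulk's plants individually and calculate Fst both ways. If the bulk gives more, try an unvalidated safeguard. Reset wild zeros and ones to 0.025 and 0.975, then swap every wild frequency f for the first Beta(200f, 200(1 − f)) draw closer to the crop's. Require adequate assignment under both versions.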